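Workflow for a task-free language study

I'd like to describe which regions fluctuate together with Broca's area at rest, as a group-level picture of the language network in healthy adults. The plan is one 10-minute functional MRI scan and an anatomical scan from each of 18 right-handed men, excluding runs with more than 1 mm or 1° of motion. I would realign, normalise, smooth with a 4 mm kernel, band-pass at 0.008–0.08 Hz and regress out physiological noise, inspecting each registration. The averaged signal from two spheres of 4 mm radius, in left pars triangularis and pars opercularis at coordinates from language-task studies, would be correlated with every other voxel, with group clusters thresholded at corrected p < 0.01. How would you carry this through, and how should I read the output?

Your signal begins as slow neural fluctuations, which reach the scanner as blood oxygenation changes mixed with breathing, pulse and motion. Lateral frontal cortex is usually imaged well, whereas anterior and inferior temporal signal is partly lost to susceptibility, so check coverage before interpreting gaps there. Realignment leaves some motion-related intensity changes behind, and filtering retains slow respiratory effects and aliased pulsation. These could inflate correlations, but with your motion limit and nuisance regression they are unlikely to dictate the pattern. Include motion, white matter and CSF regressors, and filter them identically to the data, or do both steps together, so you don't reintroduce noise.

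Normalisation and smoothing then determine which tissue enters the spheres. Could the map merely reflect your coordinates? Broca's area does border domain-general control cortex, and individual anatomy varies. However, a seed can only reveal correlations already in the data, and both spheres would have to miss language cortex in much of the group to change the main picture. That is unlikely with task-derived coordinates and inspected registrations. Averaging emphasises what the two sites share and dilutes their differences. Mapping each separately and shifting them a few millimetres should alter the margins while preserving the core.

I would proceed as planned, converting each man's correlations to Fisher z and running a one-sample group test, with a stringent cluster-forming threshold or permutation correction at your p < 0.01. This last step keeps consistent coupling and drops weak or anatomically variable connections, so show the unthresholded map too.

Expect a left-dominant network covering inferior and middle frontal cortex, posterior superior and middle temporal cortex, inferior parietal cortex and pre-SMA, with weaker right homologues and possibly caudate and right cerebellum. Read it as a sound group picture of Broca's resting connectivity in right-handed men, substantially overlapping the language network, without implying direct connections or language specificity for every cluster.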